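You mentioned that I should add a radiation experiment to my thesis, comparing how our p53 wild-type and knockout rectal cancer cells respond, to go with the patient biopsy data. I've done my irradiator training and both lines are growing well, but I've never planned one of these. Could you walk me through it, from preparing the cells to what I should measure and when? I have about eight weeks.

Build it around a clonogenic survival assay, with a short time course to explain the result. Spend the first two weeks checking mycoplasma, confirming the knockout by blot, and piloting plating efficiency. Then run three independent repeats, started a week apart, leaving time for a rerun and analysis.

Seed single cells from subconfluent cultures into six-well plates in triplicate, let them attach overnight, and give 0, 2, 4, 6 or 8 Gy. Start with about 200, 400, 1,000, 4,000 and 10,000 cells per well respectively, adding a second density as insurance. Each dose needs its own plate, and controls should make the trip to the irradiator too.

After 10 to 14 days, fix in methanol, stain with 0.5% crystal violet and count colonies of at least 50 cells. Divide colonies per cell seeded by that line's unirradiated value, then fit linear-quadratic curves.

In parallel, give separate dishes 4 Gy. Blot for p53 and p21 at 6 and 24 hours, measure cell cycle at 24 hours, and stain with annexin V at 72 hours, including floating cells.

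Expect p21 induction and G1 arrest mainly in the wild type. Survival may still be similar, since knockout cells can die through failed mitosis. If the wild type only arrests, don't assume tumors do too, because growth on plastic can hide p53-driven apoptosis. That may not hold for your lines, so check by giving two-day-old Matrigel colonies 0 or 4 Gy alongside monolayers, with live/dead and cleaved caspase-3 staining in place at 72 hours. If your patients had chemoradiation, use any spare time to add a 5-FU arm.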